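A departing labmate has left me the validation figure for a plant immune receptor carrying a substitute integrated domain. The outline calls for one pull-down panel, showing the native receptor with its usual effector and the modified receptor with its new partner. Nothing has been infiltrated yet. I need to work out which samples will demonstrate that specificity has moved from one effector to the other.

A pull-down alone could make a working receptor look wrong. Its unchanged portions may hold the usual effector even when the purified substitute domain does not bind it and nothing signals. I cannot know beforehand whether ours does this, so my very first blot gets a domain-deleted bait alongside the other two, each with both effectors. A band there shows association outside the domain. The lead panel will be cell death with the helper, plus no-helper and no-effector controls, because specificity has moved only if the activating effector has changed.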